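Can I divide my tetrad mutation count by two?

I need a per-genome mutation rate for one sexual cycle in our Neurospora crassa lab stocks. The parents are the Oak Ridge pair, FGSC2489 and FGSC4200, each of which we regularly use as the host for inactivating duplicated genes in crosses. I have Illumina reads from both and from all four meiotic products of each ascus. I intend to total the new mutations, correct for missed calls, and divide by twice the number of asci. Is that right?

Yes, that is right for this cross. Averaging misleads when one parent is deficient in repeat-induced point mutation (RIP), as the Mauriceville isolate FGSC2225 largely is. Its partner does not rescue it, so nearly all mutations come from one genome and the mean is about half the proficient rate. Both of your parents are Oak Ridge strains that inactivate duplications they themselves carry. Their competence is already established, and you can proceed as planned.

1. Call variants in the four products against both parental sequences, and discard anything already present in a parent.

2. Count a new mutation shared by two of the four products once for that ascus. Put the occasional 3:1 event in a separate table. These parents are nearly isogenic, so you will seldom have markers to tell which one contributed a mutation, but their mean does not require that assignment.

3. Align the genome to itself, and label matches of at least 100 bp with more than 65% identity as duplicates. Make the 400 bp on either side a second class and the rest a third.

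4. Spike simulated mutations into each class, and divide its observed count by the proportion your pipeline finds. Reads map poorly in repeats, so expect the largest correction there.

5. Add the three corrected counts and divide by twice the number of asci. This gives mutations per haploid genome per sexual cycle.

6. Look at the spectrum as ordinary quality control. Around nine in ten mutations should sit in duplicates, and most of those should be C-to-T or G-to-A changes in same-strand clusters.

If you also want a coding rate, tally coding changes themselves, because scaling by the coding share of the genome gives roughly ten times too many. Label your result as the sexual-cycle rate for these stocks. Other proficient backgrounds can differ widely.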